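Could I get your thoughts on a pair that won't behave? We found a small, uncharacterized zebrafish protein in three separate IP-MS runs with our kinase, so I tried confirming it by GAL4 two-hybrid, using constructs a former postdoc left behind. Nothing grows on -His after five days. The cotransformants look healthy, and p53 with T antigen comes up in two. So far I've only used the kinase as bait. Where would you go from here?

I'd sequence both inherited plasmids and then swap the orientation. Your control shows that the yeast and plates work, but says nothing about these two fusions, and a negative in one orientation is common for real partners.

1. Get whole-plasmid sequences. Check identity, reading frame with GAL4, stray stops, and whether the kinase is the isoform you used for IP-MS. Also look for a signal peptide, transmembrane segment or lipidation site in either protein, and remove any that could keep it out of the nucleus. The exception is a lone transmembrane helix near the C terminus. Such tail-anchored proteins can work intact and may need the anchor to bind, so test with and without it (restoring it if it was trimmed), keeping GAL4 at the N terminus and using an unrelated tail-anchored protein as a control.
2. Blot the cotransformants for both fusions (Myc and HA if these are pGBKT7 and pGADT7). Healthy colonies can express very little, and a missing band tells you which construct to rebuild.
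3. Make the small protein the bait, with empty-vector controls for both new constructs. Spot dilutions on -Leu/-Trp/-His without 3-AT and with 1 to 3 mM, and watch for a week. Include a known partner of the kinase if you have one, as that is the best evidence that its fusion folds.
4. If both are expressed but still negative, try the kinase domain and the noncatalytic regions separately, since the full-length protein may be autoinhibited. Add a kinase-dead version, which can hold on to a substrate longer. If the small protein is soluble, moving GAL4 to its other end is also worthwhile, because the fusion could cover its binding site.

If that round is negative, I'd stop doing Y2H. Three IP-MS runs are good evidence of association, provided the protein was absent from your control IPs, but binding may need a bridging subunit or a modification that yeast doesn't supply. Confirm it by reciprocal co-IP from embryos or HEK293T cells, then test direct binding with purified proteins.

While you wait for sequencing, look for proteins that accompanied it in all three runs, and try AlphaFold on the pair with and without those candidates. A confident interface would suggest both fragment boundaries and a mutation to test.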